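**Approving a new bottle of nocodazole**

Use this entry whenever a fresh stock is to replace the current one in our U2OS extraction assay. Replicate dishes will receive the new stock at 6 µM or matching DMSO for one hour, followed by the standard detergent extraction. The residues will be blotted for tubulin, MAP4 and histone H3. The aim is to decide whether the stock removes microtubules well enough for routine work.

1. Keep the listed antibodies. Dynein would mislead as a control, since it rises in these residues after nocodazole, but this panel does not rely on it or its partners.
2. Load equal cell equivalents and correct to H3, so that uneven loading cannot imitate depletion.
3. Compare tubulin and MAP4 with DMSO, as both fall when microtubules are lost. Allow some remaining signal, because a few microtubules survive.
4. If tubulin holds steady, re-titrate and check extraction, since either could be responsible. If both markers fall, approve the bottle.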